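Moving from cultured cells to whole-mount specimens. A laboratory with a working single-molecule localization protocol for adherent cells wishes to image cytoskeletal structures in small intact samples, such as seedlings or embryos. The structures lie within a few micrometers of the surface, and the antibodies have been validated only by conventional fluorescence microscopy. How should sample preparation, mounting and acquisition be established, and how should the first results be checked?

Keep the working dye, buffer and analysis, but re-establish the labeling density. Antibody concentrations that suit conventional microscopy are often too high in whole mounts, where out-of-focus label adds haze and blinks overlap.

1. Fix for the structure. For microtubules, start with 4% formaldehyde and 0.1% glutaraldehyde in a PIPES, EGTA and magnesium buffer for an hour, then quench with fresh 0.1% borohydride. Seedlings usually need vacuum infiltration and mild wall digestion, while embryos may need their envelopes removed. Confirm preservation by confocal.
2. Titrate the label. Permeabilize, block in 3% BSA, and apply primary overnight at 4°C. Test Alexa Fluor 647 secondary at the usual concentration and at 3, 10 and 30 times more dilute, with several hours of washing. Include unstained and secondary-only specimens. In seedling roots, the usual 1 to 10 µg/mL can prevent reconstruction altogether, so hold the primary near 1 µg/mL and extend the secondary series through 0.1, 0.04 and 0.02 µg/mL. Around 0.04 to 0.1 µg/mL may be best, but this doesn't hold in every lab, so check for separate blinks and continuous filaments, and titrate embryos separately.
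3. Mount the region of interest against a #1.5H coverslip, using poly-L-lysine and a thin spacer to hold it without crushing. Soak in switching buffer for 15 minutes, replace with fresh buffer and seal. Add fiducial beads if they can sit in the imaging plane.
4. Use inclined illumination over a small field, since TIRF reaches only about 200 nm. Oil objectives work for the first few micrometers, while silicone or water immersion is better deeper. Begin at 2 to 5 kW/cm² and 20 to 30 ms, wait for isolated blinks, and record 30,000 to 60,000 frames, adding 405 nm light only as blinking declines.
5. Judge the raw frames first. Persistent crowding calls for less label, whereas clean blinks with broken filaments suggest too little label, too few frames or poor fixation.
6. Correct drift and compare the reconstruction with the widefield image and controls. Single antibody-labeled microtubules should be roughly 50 to 70 nm wide. Check Fourier ring correlation and repeat across several specimens.

Run the familiar cultured cells alongside to separate buffer or instrument faults from specimen problems. If background stays high, use sections, or consider STED or expansion microscopy when the tissue's three-dimensional organization matters.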